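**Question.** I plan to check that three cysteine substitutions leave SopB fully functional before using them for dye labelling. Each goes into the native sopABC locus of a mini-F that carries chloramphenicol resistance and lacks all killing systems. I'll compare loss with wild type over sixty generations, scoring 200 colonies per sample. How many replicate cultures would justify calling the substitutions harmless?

**Best answer.** The usual worry is that killing of plasmid-free cells fakes stability, but your backbone rules that out.

Before counting cultures, notice that you're certifying a part from the success of a whole process. If success takes only a fraction of normal activity, most can vanish unnoticed. Oyster herpesvirus offers an example: a filtrate stripped of most of its virus can kill injected oysters about as readily as the original, probably because the remaining dose still gives maximal mortality.

Retention could be as uninformative about your SopB as mortality is about that dose. With sopAB beside its centromere, a roughly sevenfold deficit in stimulating SopA leaves mini-F almost fully stable, so even many agreeing replicates could approve a damaged protein. Nobody has settled why, and a constitutive promoter doesn't cure it.

Put your effort into a second layout, where such deficits raise loss a few hundredfold. Move each whole operon to a compatible low-copy vector and follow a mini-F retaining only sopC from the locus. Tune expression until wild type fully stabilizes it, include empty vector, and select only for the supply plasmid. Pilot perhaps three cultures per allele, sampling early as well as late. Choose your final replicate number from that scatter, and report mutant-to-wild-type loss ratios for both layouts.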